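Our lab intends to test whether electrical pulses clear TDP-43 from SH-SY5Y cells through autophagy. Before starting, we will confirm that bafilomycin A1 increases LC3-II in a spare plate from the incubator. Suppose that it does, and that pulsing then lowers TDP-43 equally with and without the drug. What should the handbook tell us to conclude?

That result would leave autophagy unresolved. Stimulation can return LC3-II in bafilomycin-treated SH-SY5Y cells to near the vehicle value, probably because it weakens the block.

1. Repeat with four groups: pulsed vehicle, pulsed bafilomycin, sham vehicle and sham bafilomycin. Handle them identically, because the spare plate says nothing about inhibition during pulsing.
2. Maintain the drug throughout, for example for six hours with pulses in the last two. Collect everything as pulsing finishes, in case markers accumulate again.
3. Probe for LC3-II alongside TDP-43. Staining for p62 or LAMP-1 may fall too little to alert you.
4. Confirm that the drug clearly raises LC3-II under sham. If it does not, repair the drug treatment or assay first.
5. Compare the increases over matching vehicle. A clearly smaller increase with pulses leaves the block unverified. Exclude cell damage, then try another dose, followed by another way of blocking autophagy. Either can fail, so retest each.
6. Once the pulsed increase is at least as large as the sham increase, report continued TDP-43 loss as evidence against autophagy.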